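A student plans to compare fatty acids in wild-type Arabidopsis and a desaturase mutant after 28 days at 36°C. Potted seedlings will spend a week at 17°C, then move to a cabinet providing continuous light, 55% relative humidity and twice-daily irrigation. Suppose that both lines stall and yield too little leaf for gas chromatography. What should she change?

The design relies on supply at one end of a system to cover losses at the other. That works only while transport keeps pace, and heating air at a fixed relative humidity steeply increases evaporation. Her cabinet would impose a vapor pressure deficit near 2.7 kPa, probably drawing water from the leaves faster than small roots can deliver it. Retreating to a cooler treatment would sacrifice a temperature at which the wild type can grow.

She should raise the humidity. For weeks of growth above about 32°C, potted Arabidopsis needs at least 80%, a working minimum drawn from one laboratory's practice. At 36°C this brings the deficit down to about 1.2 kPa. She should add a humidifier or vented covers, recheck temperature and humidity at plant height, and confirm in a pilot that wild-type leaves keep appearing. She should then maintain those conditions for all 28 days.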